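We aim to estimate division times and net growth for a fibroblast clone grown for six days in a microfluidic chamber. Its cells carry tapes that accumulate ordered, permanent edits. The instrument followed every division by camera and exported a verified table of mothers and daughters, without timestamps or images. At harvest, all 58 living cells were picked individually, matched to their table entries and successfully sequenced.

Fix the topology to the recorded pedigree and estimate its branch lengths with a Bayesian sequential editing model. We will use SciPhy in BEAST 2 with topology moves disabled, the origin set to six days, separate rates for each tape and unequal insertion probabilities.

Dating a fixed tree can greatly overstate growth when that tree was obtained by clustering the edits, as with UPGMA. The likely cause is that misassigned cells imply almost unedited ancestors, which forces divisions early. Such data call for joint inference of topology and times, or simple rescaling. Here, parentage was observed directly, so there are no clustering errors to lock in, and searching other topologies would discard good information.

The birth-death-sampling model will use a sampling fraction of one, since every living cell was read and none was filtered out. We will report node ages and net growth r, birth minus death, with 95% intervals. As routine checks, we will compare exp(6r) with 58 and ln(2)/r with the line's usual doubling time.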